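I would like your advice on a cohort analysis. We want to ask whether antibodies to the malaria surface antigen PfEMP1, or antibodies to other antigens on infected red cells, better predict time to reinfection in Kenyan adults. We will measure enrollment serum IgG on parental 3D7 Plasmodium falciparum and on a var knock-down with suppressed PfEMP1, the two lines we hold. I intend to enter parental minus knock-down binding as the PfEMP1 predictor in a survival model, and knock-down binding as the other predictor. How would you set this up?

Settle how the signal is divided before fitting anything. In 3D7, immune IgG binding after var knock-down is about twice that after deletion of SBP1, a protein that moves PfEMP1 to the surface. Roughly half of your second predictor therefore depends on the choice of baseline. That portion is thought to be antibody to remaining PfEMP1, although another antigen has not been excluded, so you could credit protection to the wrong target.

With Kenyan adult sera, gentle trypsin treatment lowers 3D7 knock-down binding to around the knockout level, so use that as your second baseline.

1. Start with a few reactive sera. Match both lines as pigmented trophozoites, and incubate intact cells in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. A dose of 1 mg/mL would also cleave RIFINs, which are among the other antigens you want to measure.
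2. Stop the reaction with trypsin inhibitor, wash, and stain for IgG using sera at 1:10, with malaria-naive controls on every preparation.
3. Take infected minus uninfected geometric mean fluorescence, then remove each preparation's naive mean. Label the untreated parent P, the untreated knock-down K, and the trypsinized knock-down T.
4. Confirm that trypsin reduces parental binding. If it does not, check the enzyme or borrow a matched SBP1 knockout to supply T. If only parental binding drops, keep your original predictors and describe the PfEMP1 one as conservative.
5. If T is below K, measure all three signals across the cohort, and give the PfEMP1 share as (P − K)/P to (P − T)/P.
6. Fit the model twice with identical covariates, first using P − K and K, and then using P − T and T.

Publish both fits. Describe an association that appears in just one as dependent on the baseline, and build your conclusions on those that hold in both.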